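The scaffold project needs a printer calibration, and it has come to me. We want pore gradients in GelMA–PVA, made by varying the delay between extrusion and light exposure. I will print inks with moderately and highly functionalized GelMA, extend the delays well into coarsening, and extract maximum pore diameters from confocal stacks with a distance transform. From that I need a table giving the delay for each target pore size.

Most people would fit diameter against delay straight away. But long separation traps matrix droplets in highly functionalized GelMA–PVA pores, and the transform treats them as walls, sometimes halving diameters. Whether or not the inks also truly differ, those readings would misguide the printer. I'll check both inks' coarsest stacks for islands, tracing them between slices to exclude struts. If I find any, I'll try filling enclosed islands in 3D in copies of all masks and check against manual wall-to-wall measurements. Affected delays will enter my table only after remeasurement.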